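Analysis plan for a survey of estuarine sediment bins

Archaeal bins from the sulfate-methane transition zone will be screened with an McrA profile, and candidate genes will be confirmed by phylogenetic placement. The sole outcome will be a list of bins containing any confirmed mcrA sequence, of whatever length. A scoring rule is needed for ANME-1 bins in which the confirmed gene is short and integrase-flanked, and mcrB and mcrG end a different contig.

These bins will be scored by the same rule as all others. Their gene layout becomes a concern when an analysis depends on how many mcrA copies exist or which one belongs with mcrBG. In several ANME-1 genomes, the annotation records the truncated gene and omits a fragment beside mcrBG that seems to belong to a full-length operon copy. Copy counts and operon maps therefore call for a search of the unannotated DNA at that contig end.

Our outcome is the presence of any mcrA sequence, which the confirmed short gene already establishes. Recovering a second piece would leave the bin on the list, as would showing that the two pieces came from one gene. We will accordingly add no contig-end search or gap closure for these bins.

Each candidate will be aligned with reference McrA proteins and placed in the reference tree, and its bin and locus identifiers will be recorded. Every bin with a confirmed sequence, including one whose only hit is short and flanked by integrases, will be listed once as mcrA-positive.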